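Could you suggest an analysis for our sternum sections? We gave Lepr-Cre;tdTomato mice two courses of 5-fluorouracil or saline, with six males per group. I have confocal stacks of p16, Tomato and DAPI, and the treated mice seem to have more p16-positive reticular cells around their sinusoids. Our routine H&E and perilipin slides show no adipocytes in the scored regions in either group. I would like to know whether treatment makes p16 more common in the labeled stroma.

Your planned count of p16-positive reporter cells will answer this. Such counts become misleading when injury fills the marrow with fat, because adipocytes inherit Tomato from their stromal precursors and can carry most of the p16 signal. Your scored regions contain no adipocytes in either group, so you can go ahead with the ordinary analysis.

Code the images so that the scorer does not know the treatment. Set one p16 threshold against a suitable negative control, ideally p16-deficient tissue, and keep it for every stack. Sample equivalent areas of the marrow cavity, leaving out the bone surfaces as usual.

For each mouse, count the nucleated Tomato-positive reticular cells and those among them with a p16-positive nucleus. Divide the second number by the first, and also record both per square millimeter. Compare the six treated values with the six saline values, giving the difference and its confidence interval.

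If the fraction rises, report more frequent p16 staining in Lepr-lineage stroma. Calling those cells senescent would take the usual supporting evidence, such as lasting growth arrest.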